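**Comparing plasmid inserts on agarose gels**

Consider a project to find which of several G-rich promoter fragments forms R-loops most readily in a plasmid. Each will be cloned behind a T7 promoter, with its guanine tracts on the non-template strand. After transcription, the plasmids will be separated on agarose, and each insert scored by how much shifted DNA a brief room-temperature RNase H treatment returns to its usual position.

This score assumes complete digestion. On short linear T7 templates, R-loops containing short-loop DNA G-quadruplexes partly outlast a mild digest, so some sequences are undercounted. Plasmids need their own check, particularly as laboratories disagree about the extent of resistance.

Start with 2.5 U RNase H per 20 µL for 30 minutes at 37 °C, together with RNase A, which can fully clear c-MYC R-loops from plasmids. Run this beside a 5-minute, 25 °C digest, a sample without RNase H, and untranscribed plasmid, keeping RNase A treatment the same throughout.

DNA quadruplexes can remain after clearance, so a residual shift needs identifying. Borrow the controls established for short duplexes, and confirm that they resolve on agarose. Transcribe with 1 mM ITP plus 4 mM GMP instead of GTP, and include quadruplex-folded, untranscribed DNA. Discount any shift that either control reproduces.

Where a digest removes every identified R-loop, score by loss. Elsewhere, rank inserts by identified R-loop signal as a percentage of all DNA in the lane without RNase H.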